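When does an inhibitor report on more than its target?

Membrane-damaging amyloid clusters arise from free protein or on existing fibrils. The chaperone BRICHOS blocks the fibril route, but also neutralises finished clusters, so some made from free protein get assigned the wrong origin.

DAPT blocks Notch signalling, but can also reduce stimulated calcium entry in blood vessel cells. Responses that need calcium may then appear to need Notch. In both cases, two actions reach one measurement.

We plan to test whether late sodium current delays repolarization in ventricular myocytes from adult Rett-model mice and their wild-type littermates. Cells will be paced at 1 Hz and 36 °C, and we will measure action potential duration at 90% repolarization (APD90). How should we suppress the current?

APD90, like membrane damage, can change by several routes, and a sodium blocker may touch outward currents too. Here the extra action would conceal the target's role instead of inflating it. Indeed, 30 µM ranolazine inhibits late current yet prolongs mouse APD90. Its known off-target, IKr, barely operates in mice, so it presumably affects other currents.

1. Use the more selective eleclazine at 10 µM.
2. Confirm late current block at that concentration in voltage clamp.
3. Treat both genotypes. Expect shortening in wild-type cells too, which suggests that basal late current matters.
4. Compare each cell's percentage change in APD90 with time-matched vehicle recordings.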